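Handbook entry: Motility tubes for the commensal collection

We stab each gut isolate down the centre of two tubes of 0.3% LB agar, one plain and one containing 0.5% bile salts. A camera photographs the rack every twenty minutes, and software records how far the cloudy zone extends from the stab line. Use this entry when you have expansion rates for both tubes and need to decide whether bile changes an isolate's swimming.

Do not interpret the ratio of rates directly. Bile salts can weaken soft agar, even at 0.1%, letting unchanged cells advance faster. Support for this is qualitative, and there is no correction factor.

1. Prepare sterile bile tubes with 3.0, 3.5, 4.0 and 4.5 g agar per litre. At assay temperature, compare how far identical beads sink in a fixed time against plain 0.3% tubes. This shows whether our bile needs any adjustment.
2. Select the recipe nearest the control in firmness. Matching by cloud width would cancel the effect you want to measure.
3. Assay neighbouring concentrations in both media, because equally firm gels may have different pores. Plot expansion rate against firmness. One shared curve means softening could account for the difference.
4. Stab gently washed mid-log cells, grown with or without bile, immediately into identical plain tubes. Read early, since a response may disappear once bile is gone. A negative result is inconclusive.
5. Record speed and motile fraction in broth with and without bile. Trust this most, because exposure continues and no gel is involved.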